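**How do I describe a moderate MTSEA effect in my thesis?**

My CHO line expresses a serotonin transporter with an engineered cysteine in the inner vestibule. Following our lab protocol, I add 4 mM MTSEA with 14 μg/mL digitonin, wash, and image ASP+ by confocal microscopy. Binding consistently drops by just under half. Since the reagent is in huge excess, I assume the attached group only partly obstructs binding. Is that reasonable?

**Best answer**

A drop in binding reflects two things multiplied together: the share of transporters that reacted and the share of binding each one lost. Excess reagent in the bath does not settle the first. Despite its reputation for crossing membranes, MTSEA may barely reach an inner cysteine until the cells are adequately permeabilized.

Set up a grid with digitonin at, say, 0, 10, 15, 20, 25 and 35 μg/mL against MTSEA from 1 μM to 5 mM. Include a reagent-free sample at every detergent dose for normalization. Treat for five minutes, wash, and image with 10 μM ASP+. Count only plasma membrane fluorescence, subtracting what remains with 10 μM fluoxetine.

Take the lowest digitonin dose at which inhibition is maximal and control binding survives. Detergent alone should nearly eliminate APP+ accumulation while leaving more than about half the ASP+ signal. Test the parent lacking your cysteine there too.

If inhibition deepens with digitonin, your original figure was limited by access. Consider partial obstruction only if it levels off along both axes of the grid.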